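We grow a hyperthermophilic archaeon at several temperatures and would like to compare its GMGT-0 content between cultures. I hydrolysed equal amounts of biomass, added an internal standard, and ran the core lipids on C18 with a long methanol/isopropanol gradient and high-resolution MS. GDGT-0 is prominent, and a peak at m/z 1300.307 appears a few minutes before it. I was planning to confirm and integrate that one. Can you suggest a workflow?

Your candidate is where GMGT-0 should be. Expecting a bridged lipid to elute early does cause mistakes with the branched compound brGMGT-1a, which can appear just after brGDGT-1a on this type of column. Your target is an archaeal isoprenoid tetraether, though, and those normally precede their unbridged equivalents by a few minutes in reversed phase. Go ahead with the early peak.

1. Extract GDGT-0 at m/z 1302.323 and GMGT-0 at m/z 1300.307, using a narrow tolerance of about 3 ppm. Check that the candidate keeps a consistent lead over GDGT-0 across the cultures and is missing from your extraction blank.
2. View the full m/z 1300.307 trace. GDGT-1 has one ring and the same formula as GMGT-0, so it may supply another peak that must be kept separate.
3. Collect MS/MS for the candidate, with GDGT-0 at the same collision energy for comparison. GDGT-0 should readily lose a whole biphytanyl chain. That loss should be strongly suppressed in GMGT-0 because its chains are linked. If you have a characterised archaeal extract, inject it as a routine retention check.
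4. Centre the integration window on the confirmed early peak, allow for ordinary drift, and use the same baseline rules throughout.
5. Add the protonated, ammonium and sodium signals wherever they occur, and divide the total by the internal standard area. Dilute and rerun any extract that exceeds the detector's linear range.
6. Compare the normalised values across growth temperatures, using independent cultures harvested at a similar growth stage as replicates.

Because you extracted equal biomass, these values will show relative changes in GMGT-0 content. You would need response factors to state the true proportion of GMGT-0 to GDGT-0, but your comparison between cultures can proceed without them.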